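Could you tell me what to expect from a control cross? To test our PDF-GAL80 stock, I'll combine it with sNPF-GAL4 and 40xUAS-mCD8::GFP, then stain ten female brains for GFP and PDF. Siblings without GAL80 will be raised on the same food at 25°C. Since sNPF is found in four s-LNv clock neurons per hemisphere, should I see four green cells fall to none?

Your starting number is borrowed from a description of the cells, and nobody has shown that your tool reaches them. When a label skips a subgroup, those cells look switched off whatever you do to them. Heart researchers meet this shortly after infarction in mice, when most activated fibroblasts are negative for their activation reporter, probably because it is slow to catch up.

For you, the falsely negative cells would be s-LNvs that were dark before any repression. You could approve a GAL80 stock that does nothing.

I'd expect roughly none in both groups. This driver rarely labels sNPF-containing clock neurons, even with your stained reporter, probably because it reproduces the gene's control only in part. Females show about zero s-LNvs and dorsolateral cells per hemisphere, where the map says four and two. Males give under 0.5 of each, so they won't rescue the test. Those estimates rest on few animals of one line. Cross the repressor to PDF-GAL4 instead, and score GFP within PDF-stained cells. Siblings should be reliably labelled, and a working GAL80 should remove that signal.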